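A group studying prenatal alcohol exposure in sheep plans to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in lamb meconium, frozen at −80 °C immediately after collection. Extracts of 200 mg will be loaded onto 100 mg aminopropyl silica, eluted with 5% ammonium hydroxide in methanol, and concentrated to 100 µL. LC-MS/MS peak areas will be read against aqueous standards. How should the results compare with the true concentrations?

**Model answer**

Bacterial breakdown of EtG in storage comes to mind first, but immediate freezing deals with that. The weakness is that a concentrated biological extract is being compared with a clean solution. Substances travelling with an analyte can lower its response, and calibrants lacking them give no warning. Protein chemists see a similar pattern when small solutes in blood plasma hold back a protease, making the protein seem less digestible than it is.

In human meconium, methanolic ammonia elutes large interferences along with both markers. Lamb meconium may well do likewise. Results would then probably be low, and lightly exposed lambs could appear unexposed. To settle this, spike blank extract after cleanup and compare its response with the same amount in solvent.

The starting remedy is the sequence established for human material, where ammonia in acetonitrile elutes EtS but leaves EtG and interferences bound, plausibly through hydrophilic interactions. Collect EtS in 1 mL of 5:95 ammonium hydroxide/acetonitrile. Afterwards, remove interferences with 1 mL of 1% formic acid in methanol, rinse with methanol and dry. Elute EtG with 1 mL of 3% formic acid in methanol, and evaporate it apart from EtS. Assay every fraction from spiked lamb meconium, reducing the acid wash's strength or volume if EtG appears there.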